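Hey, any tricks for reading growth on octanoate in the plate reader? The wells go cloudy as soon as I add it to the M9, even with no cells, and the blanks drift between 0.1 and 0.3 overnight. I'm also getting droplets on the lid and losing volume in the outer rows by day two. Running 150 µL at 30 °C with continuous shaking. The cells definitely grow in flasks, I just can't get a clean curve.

The cloudiness is most likely octanoate precipitating with the calcium and magnesium in M9, or oil droplets if you're adding the free acid. Evaporation and lid fogging then add drift.

1. Use a filtered 0.5 M sodium octanoate stock at about pH 7.5 to 8. Add it slowly to warm medium, starting at 5 to 10 mM, and check that the final pH is 7 to 7.2.
2. Omit the calcium and reduce magnesium to 0.5 mM. Compare cell-free wells overnight with and without these two salts. If only the wells containing them cloud, it's precipitation. If both do, recheck the pH and lower the octanoate. Confirm that the revised medium still supports growth.
3. Fill the outer wells with 200 µL water, use the inner 60 and tape the lid edge, leaving small gaps for air.
4. Prewarm the plate and lid, and set the top heater 1 to 2 °C warmer if possible. Otherwise, coat the lid with 0.05% Triton X-100 in 20% ethanol and dry it in the hood. Slow the shaking if it splashes.
5. Subtract matched blanks at each time point, aiming for drift below about 0.02.

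If haze persists, try MOPS minimal medium with the same low calcium and magnesium, or follow your flasks by colony counts or pellet protein.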